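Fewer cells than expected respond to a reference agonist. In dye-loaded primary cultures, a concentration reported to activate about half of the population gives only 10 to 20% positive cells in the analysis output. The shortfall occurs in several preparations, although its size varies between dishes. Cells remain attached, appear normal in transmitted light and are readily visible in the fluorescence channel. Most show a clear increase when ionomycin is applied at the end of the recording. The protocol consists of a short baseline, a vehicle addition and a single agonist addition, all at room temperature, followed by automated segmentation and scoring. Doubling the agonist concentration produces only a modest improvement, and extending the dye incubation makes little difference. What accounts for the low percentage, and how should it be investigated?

The likeliest cause is a scoring threshold that rejects real responses. If the cutoff is calculated from each dish's short baseline or vehicle period, spontaneous activity or a response to pipetting will raise it by a different amount in every dish. This would also explain why extra agonist or dye barely helps. Ionomycin does not exclude the problem, because its signal clears almost any threshold.

The quickest test is to watch an existing movie with the segmentation overlaid and inspect about 30 traces scored as negative. Visible agonist responses implicate the analysis, whereas flat traces point to delivery or the cells.

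1. Check the threshold. Plot each dish's cutoff against its percentage of responders. If high cutoffs accompany low percentages, rescore using a quiet baseline and one common criterion. A ΔF/F of 0.1 to 0.2 sustained for three frames is a reasonable start, validated against quiet vehicle-only recordings. If vehicle evokes real transients well above noise, use that value as a cap on each dish's vehicle mean plus three SDs. Count cells exceeding the cap with vehicle separately, since their agonist responses may also be mechanical. The scoring window should also cover late peaks.

2. Check the denominator. Debris and contaminating cell types dilute the percentage, and published figures often refer to a selected population. Compare with a manual count and include only viable cells of the relevant type, using 50 mM KCl to identify neurons, for example.

3. Examine the additions. Small volumes mix poorly, while a forceful vehicle addition can activate cells and leave them refractory. Record two minutes of baseline, allow recovery after vehicle, and deliver fresh agonist by perfusion or as a gentle, equal volume at twice the final concentration.

4. Match the published conditions. Room temperature can weaken responses, and receptor expression changes with dissociation and time in culture. Compare sister dishes at room temperature and 35 to 37 °C, at the reported culture age.

If the percentage remains low, test the agonist on cells known to respond, then try a second agonist or stain for the receptor. The cultures may simply contain fewer receptor-positive cells than those in the original report.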